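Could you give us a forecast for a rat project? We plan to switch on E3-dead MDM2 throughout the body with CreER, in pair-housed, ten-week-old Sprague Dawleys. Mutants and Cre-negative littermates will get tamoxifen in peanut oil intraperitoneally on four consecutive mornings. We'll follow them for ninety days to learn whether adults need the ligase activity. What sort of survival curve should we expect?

Your way of throwing the switch may also provoke the pathway that the switch leaves on a hair trigger. Whenever that is so, an otherwise harmless procedure can hurt the experimental group alone, and the harm is indistinguishable from a phenotype.

Your mutants will be accumulating p53 while oil lies against their intestines. I would therefore be unsurprised by diarrhea and a steep early fall in their curve, with the littermates' curve flat. You might read that as a requirement for the ligase even if rats can live without it.

In mice with this mutation, intraperitoneal tamoxifen can cause gut injury severe enough to require euthanasia, probably because local stress activates the stored p53. Given the same doses subcutaneously, they recombine about as well and can live for months. The mouse evidence is slim, and rats may differ.

Before committing the cohort, get approval to induce a few mutants and Cre-positive wild types by each route. Use one rat-appropriate dose throughout, and spread the subcutaneous injections over the back. Record weights daily, and compare gut histology, allele switching and p53 accumulation at days 5 and 10. If switching matches and only the abdominally injected mutants sicken, run your ninety days with subcutaneous induction.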